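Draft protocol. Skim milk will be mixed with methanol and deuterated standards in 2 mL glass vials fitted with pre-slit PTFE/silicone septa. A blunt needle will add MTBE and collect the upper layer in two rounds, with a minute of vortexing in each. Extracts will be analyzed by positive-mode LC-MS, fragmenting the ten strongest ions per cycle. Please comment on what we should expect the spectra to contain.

Comments. The draft agitates solvent against a two-layer part that has been cut through. An inert lining cannot shield a cut edge, and anything soluble there can join the extract.

Here the slit probably exposes silicone from the outset, and needle passes may expose more. Unslit septa of this construction release intense polysiloxanes when repeatedly pierced and vortexed with MTBE. I therefore suspect that you will see a ladder of peaks 74.019 Da apart. These would compete for your ten fragmentation slots, leaving some milk lipids unidentified. The remedy is to remove the silicone altogether.

1. Substitute plain PTFE discs, which give over a hundred times less polysiloxane signal than unslit PTFE/silicone in plasma extraction.
2. Replace the blunt needle, which can core them, with a conical side-port one (point style 5).
3. Hold waiting vials at about 4°C and extract promptly, since the discs work without resealing but allow evaporation.
4. Carry blanks with each closure through both full rounds, and check that the ladder is much smaller with the discs.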